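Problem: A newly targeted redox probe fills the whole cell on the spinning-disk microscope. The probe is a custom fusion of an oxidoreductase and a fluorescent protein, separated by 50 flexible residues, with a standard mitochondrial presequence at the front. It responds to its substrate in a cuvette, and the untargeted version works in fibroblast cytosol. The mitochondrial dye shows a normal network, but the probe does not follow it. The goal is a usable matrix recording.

Try a shorter linker before a stronger presequence or a different linker composition. A flexible linker can support sensing and cytosolic expression yet prevent organelle accumulation. The NADPH sensor NTRC–roGFP2 behaves this way, needing about 30 Gly/Ser/Ala residues rather than 45 for targeting. That evidence is qualitative and the mechanism unknown, so test whether it carries over to your probe.

1. Compare three lengths, such as 30, 40 and the original 50 residues, keeping the presequence and domains identical.
2. Image each against the mitochondrial dye. Diffuse signal suggests failed targeting, whereas darkness could also mean poor expression or degradation. Use protease protection if you need proof of matrix entry.
3. Retest the substrate response in vitro and in cells, because excessive shortening could hinder contact between domains.
4. Keep a variant that both localizes and responds, and build its catalytically inactive control with the same linker.
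5. Calibrate by full reduction and oxidation inside mitochondria, and record time-matched untreated cells to catch drift.

Your cytosolic probe can keep its original linker.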